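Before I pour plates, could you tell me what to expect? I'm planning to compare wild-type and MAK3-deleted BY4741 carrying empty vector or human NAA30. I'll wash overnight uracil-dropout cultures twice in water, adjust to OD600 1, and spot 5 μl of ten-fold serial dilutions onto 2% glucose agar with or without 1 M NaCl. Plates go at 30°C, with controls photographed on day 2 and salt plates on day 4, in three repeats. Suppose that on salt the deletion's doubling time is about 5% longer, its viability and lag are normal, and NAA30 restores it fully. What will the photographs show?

I expect the photographs to look almost the same for all the strains, with no convincing defect and therefore no visible rescue.

Let me work out what 5% buys you. On 1 M NaCl, the wild type might double roughly every five hours, giving at most about 19 doublings in four days. The deletion would manage about 18. That is around a twofold difference in cell number at best, whereas each step in your series is tenfold. The dense spots will also run short of nutrients, letting the slower strain catch up.

Could the dilute end reveal it? Viability is normal, so each strain will produce about the same number of colonies and grow out to the same dilution. Twice the cells means only about 25 to 40% more colony diameter. You might see slightly smaller deletion colonies, but crowding and plate position cause similar variation, and three sets of photographs are unlikely to make that persuasive. The day 2 controls should simply show good growth throughout.

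The risk is that you would read this as MAK3 being irrelevant on salt, when the defect and rescue are both real. I would use replicated liquid growth curves or, better, compete each strain against a marked wild type in uracil-dropout medium with and without salt. Over roughly 40 generations of serial passage, that disadvantage would shift the ratio about fourfold, and NAA30 should hold it steady.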